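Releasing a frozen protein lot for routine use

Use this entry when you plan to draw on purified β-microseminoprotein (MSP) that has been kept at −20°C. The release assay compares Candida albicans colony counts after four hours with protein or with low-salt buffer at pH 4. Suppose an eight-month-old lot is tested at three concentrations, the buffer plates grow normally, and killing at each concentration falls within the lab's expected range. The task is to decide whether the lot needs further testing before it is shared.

1. Check the buffer plates first. They define full survival, so they must be countable and consistent with the number of cells added.

2. Calculate percent killing at each concentration as 100 × (1 − colonies with MSP ÷ colonies with buffer). Compare all three values with the expected range, because a high dose alone can conceal a partial loss of potency.

3. Decide whether there is any missing activity to explain. Usable MSP sometimes fails to kill C. albicans, even at acidic pH with no calcium added, until EDTA is supplied. A failing lot therefore gets a retest with equimolar EDTA and an EDTA-only control before disposal. This lot already kills at its expected potency, so the buffer comparison is sufficient.

4. Record the water source, storage history and counts. Different water or storage can change whether a preparation needs EDTA, and these details will help if a later aliquot behaves differently.

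5. Release the lot for use in the standard buffer, with no further conditions.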